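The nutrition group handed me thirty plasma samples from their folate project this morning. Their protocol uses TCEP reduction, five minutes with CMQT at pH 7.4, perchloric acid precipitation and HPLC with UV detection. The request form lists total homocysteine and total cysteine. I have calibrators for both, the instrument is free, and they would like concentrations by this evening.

Is there any reason to wait before injecting? There would be if I were measuring HPPTCA, the adduct of cysteine and pyridoxal phosphate. Its sulfur sits in a ring, and leftover CMQT takes about five hours at room temperature to label it after acidification. But this form asks only for two total aminothiols. Once reduced, both are labelled within minutes, before the acid goes in, so a hold would gain me nothing. I will precipitate, centrifuge and inject as usual, treat the calibrators the same way, and report today.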